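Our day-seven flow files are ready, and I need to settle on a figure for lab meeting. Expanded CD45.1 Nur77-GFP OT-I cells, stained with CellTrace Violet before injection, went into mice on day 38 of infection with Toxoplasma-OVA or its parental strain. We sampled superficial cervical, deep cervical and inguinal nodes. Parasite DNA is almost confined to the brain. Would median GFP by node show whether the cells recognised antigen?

Build the figure around complete violet dye dilution relative to parental infection. At this stage, GFP may be flat across strains even though dilution differs about fivefold. For each mouse and node, plot the percentage of CD45.1 donors whose violet signal matches unlabelled host CD8 cells. Subtract the parental mean from the OVA mean, and look for a positive difference across repeats. Treat inguinal nodes as test samples, because they can equal cervical nodes despite your PCR. The reporter's failure has not been widely tested, so check whether GFP separates your strains.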